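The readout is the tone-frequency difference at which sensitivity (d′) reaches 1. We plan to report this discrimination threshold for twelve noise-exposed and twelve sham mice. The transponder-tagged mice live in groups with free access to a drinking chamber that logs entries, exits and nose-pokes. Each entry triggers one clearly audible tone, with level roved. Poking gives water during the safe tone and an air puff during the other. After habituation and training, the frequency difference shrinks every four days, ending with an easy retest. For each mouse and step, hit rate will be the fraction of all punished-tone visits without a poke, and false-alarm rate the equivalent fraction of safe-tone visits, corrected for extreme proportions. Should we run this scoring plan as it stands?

If noise exposure impairs discrimination, I expect hit and false-alarm rates to converge at larger frequency differences in exposed mice. Could that happen with discrimination intact? Clearly audible, roved tones deal with audibility and loudness cues, and the easy retest checks for loss of the rule.

That leaves me with the denominator. These mice enter freely, so some visits may be exploration, with no intention of drinking. Those count as hits or false alarms whatever the mouse heard. I might expect d′ to absorb this as bias, but mixing in tone-independent visits differs from shifting a criterion.

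Suppose a mouse seeking water has 69% hits and 31% false alarms, giving d′ of 1. If half its visits would never have involved a poke, the rates become about 85% and 66%, and d′ falls to roughly 0.6. Its threshold rises with no change in hearing. Noise exposure could alter activity or wariness, so I can't assume this cancels between groups. Nor does passing the retest exclude it, since easy performance could remain well above 1.

I can't discard visits without pokes, because they include every real hit, and filtering by duration could remove quick, correct retreats. However, safe-tone visits without a poke at easy steps approximate each mouse's tone-independent fraction, g, because confusion should then be rare. The planned logs already provide this.

So I would keep the experiment but change the scoring, fitting each observed rate as g + (1 − g) times the underlying rate and taking the threshold from the underlying d′. Because g could drift, I would estimate it both at the end of training and at retest, and claim a discrimination deficit only if it holds with either estimate.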